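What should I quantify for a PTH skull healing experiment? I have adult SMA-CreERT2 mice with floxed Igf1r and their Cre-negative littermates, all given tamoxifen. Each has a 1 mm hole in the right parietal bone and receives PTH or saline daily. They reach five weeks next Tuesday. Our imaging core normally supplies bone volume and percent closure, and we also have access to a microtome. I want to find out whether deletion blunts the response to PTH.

Trace new bone separately on the outer surface, at the leading edge and on the dural surface, and make your primary test at the sites where your Cre recombines. For your driver, expect those to be the first two.

This matters because around 60% of the new bone grows on the dural side, where SMA-CreERT2 does very little. The core's volume combines that bone, the original skull and the smaller portion you actually targeted. Losing half of the targeted bone could move the total by only several percent. Closure also overlooks surface thickening, as does cropping to the drill hole.

Before unblinding, check the labeling in injured reporter mice given your full deletion course of tamoxifen. A shorter tracing course may label a different set of cells. Write down the labeled sites as your primary outcomes.

On Tuesday, leave the periosteum and dura attached. Scan first, then decalcify and take sagittal H&E sections through the center of each defect. Use a constant length of neighboring skull, beginning at 0.5 mm and increasing it if trial sections show new bone beyond that.

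Identify the original bone from the cement line and the change in staining and collagen alignment. Draw one area over its outer cortex, one past its cut edge and one under its inner cortex. Average your sections so that every mouse contributes three values.

For each site, fit area against genotype, treatment and genotype × treatment. The interaction tells you whether deletion blunts the PTH response. Present summed new bone and the core's numbers as secondary results.

A convincing effect will track the reporter. Normal dural growth would leave the role of Igf1r in dural cells untested. Evidence on the relative sensitivity of these readouts is thin, and more mice or microCT divided by surface might also work, which you can check against your tracings.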